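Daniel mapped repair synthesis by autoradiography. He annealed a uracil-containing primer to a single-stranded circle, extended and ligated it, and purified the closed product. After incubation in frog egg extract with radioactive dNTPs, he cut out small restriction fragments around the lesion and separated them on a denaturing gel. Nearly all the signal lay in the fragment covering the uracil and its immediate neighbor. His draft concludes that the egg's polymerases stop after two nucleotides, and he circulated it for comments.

The mapping may be accurate, but the conclusion outruns the substrate. Daniel's circles were closed in vitro and are therefore relaxed. Egg extract makes few patches beyond two nucleotides on such DNA, whereas longer ones can account for well over half of repair on negatively supercoiled DNA. Detecting synthesis with radioactivity does nothing to remove this bias.

He should incubate half his stock with gyrase and ATP at 37°C for roughly three hours, alongside a mock-treated half. After phenol extraction and precipitation of both, a gel without intercalator should confirm the shift. He should then repeat the mapping in parallel, with equal DNA and extract, and look for signal spreading into neighboring fragments. Because support for this effect is still sparse, that direct check matters.

He should also examine the 5′ flank, where excision can occur, and try a downstream sequence with lower GC content. Until then, his draft can say only that synthesis was confined near the lesion on this relaxed substrate at this extract concentration.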